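Can a parasite's upbringing change the dose needed to stop it? Heartworm larvae from a mouse may tolerate a hundred times more moxidectin than larvae from a culture dish, which are probably weakened by poor development. More generally, laboratory conditions can make an organism seem an easy target.

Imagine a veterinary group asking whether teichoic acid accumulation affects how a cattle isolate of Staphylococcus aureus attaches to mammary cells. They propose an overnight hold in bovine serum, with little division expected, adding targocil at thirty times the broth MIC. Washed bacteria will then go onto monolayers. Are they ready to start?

They are exporting a dose from the conditions most likely to flatter it. Their broth is the dish, and serum approximates the animal. If inhibition falls short, unchanged attachment will falsely suggest that the polymer does nothing.

For cattle serum this remains a suspicion. In human serum, however, targocil, which targets export, fails to keep D-alanylated polymer at baseline even at 128 µg/ml, while first-step TarO inhibitors succeed. The cause is unknown, so we shouldn't import the larval explanation.

They need a pilot first, comparing targocil, tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml. They should check survival, measure polymer and D-alanine in equal cell numbers, and proceed with treatments that prevent any rise seen in serum alone.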